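A sperm stain is meant to make cells visible enough to measure. Yet Diff-Quik swells Russian sturgeon sperm heads even after fixation, and nobody knows why. Treat every slide identically and you get consistently oversized heads. The general point is that a fixed specimen can still change shape in the next bath.

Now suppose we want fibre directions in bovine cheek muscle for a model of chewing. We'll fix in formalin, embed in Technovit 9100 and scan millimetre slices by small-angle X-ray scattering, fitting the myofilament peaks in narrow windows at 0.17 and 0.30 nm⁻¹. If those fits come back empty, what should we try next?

We too are expecting living dimensions from something treated after fixation, when further chemistry can resize it. Our resin processing corresponds to the stain, and our filament lattice to the sperm head. But the sperm can't tell us the direction. This lattice shrinks by roughly 30%, so its peaks leave our windows, and we might discard perfectly usable scans.

You may want to follow the sturdy collagen instead. However, its periodic peaks can vanish entirely in Technovit, for reasons unknown, while both muscle peaks persist at about 1.4 times native q. Strength is no guide, and neither is ethanol alone, which abolishes the muscle peaks.

So refit, starting at 0.25 and 0.43 nm⁻¹. These estimates rest on little material, so refine them on summed equatorial sectors. Then fit two generously bounded Gaussians plus background per pixel, and confirm a position ratio near √3.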